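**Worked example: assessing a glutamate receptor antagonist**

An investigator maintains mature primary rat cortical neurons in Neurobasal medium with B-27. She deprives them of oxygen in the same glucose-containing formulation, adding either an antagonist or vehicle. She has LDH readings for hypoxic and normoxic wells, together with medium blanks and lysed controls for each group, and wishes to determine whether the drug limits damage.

In proliferating neuroblastoma cells, withdrawing serum can suppress hypoxic injury, apparently by reducing ATP use for translation. That observation comes from one line, and results in other dividing cells are mixed, so such cultures warrant a pilot with and without serum.

These, however, are nondividing primary neurons in their customary supplemented medium, where injury can occur. No serum was withdrawn, and none needs adding. Proceed normally: calculate percent release as 100 × (sample − blank)/(maximum − blank), verify that hypoxia raised it in vehicle wells, and compare antagonist with vehicle across independent preparations.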